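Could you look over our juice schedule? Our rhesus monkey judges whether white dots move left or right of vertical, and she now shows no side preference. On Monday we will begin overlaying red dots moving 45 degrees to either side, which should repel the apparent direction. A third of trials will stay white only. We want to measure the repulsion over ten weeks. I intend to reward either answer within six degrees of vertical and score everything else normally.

I would change that before Monday. Beyond your six-degree window, her mistakes will mostly follow the repulsion, so she will earn more by counteracting it, and your measured effect will dwindle.

Run a joint Bayesian psychometric fit as she works, starting from other subjects' repulsion values as priors. Give each red-dot direction its own perceptual offset, hold the white-only offset at zero, and include one decision bias for everything. On each trial, switch the rewarded answer at the current offset estimate. Keep the decision bias out of that dividing line, so favoring a side still loses juice.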